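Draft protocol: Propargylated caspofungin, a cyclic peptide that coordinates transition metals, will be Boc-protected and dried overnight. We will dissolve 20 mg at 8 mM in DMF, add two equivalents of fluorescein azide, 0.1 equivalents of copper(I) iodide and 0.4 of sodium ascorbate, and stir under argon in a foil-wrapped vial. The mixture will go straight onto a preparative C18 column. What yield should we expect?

Comments: I can't promise any, because the compound being transformed is also a potential ligand for the catalyst, and is far more plentiful. In such mixtures the metal can end up parked on the substrate, and blocking one kind of binding group may simply leave it to the others. Here the peptide exceeds copper tenfold and keeps its closely spaced hydroxyls and amides. The column could return nothing but starting materials.

Boc protection therefore doesn't guarantee a ligand-free coupling. It can fail completely, probably through copper sequestration, whereas with 2,2′-bipyridine a yield of around three quarters is possible. The evidence is thin and not every lab sees the failure, so verify it on a small scale. I would revise as follows.

1. Keep the peptide concentration, azide, solvent and argon as drafted.
2. Premix copper iodide and bipyridine, at 0.2 equivalents each as a first guess, and add them with the ascorbate.
3. Run a small portion, beside another without bipyridine, and examine both by LC-MS after two hours. Warm to 60°C if they are slow.
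4. Commit the rest only when the alkyne is disappearing and a new peak has both dye absorbance and the combined mass of the partners.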